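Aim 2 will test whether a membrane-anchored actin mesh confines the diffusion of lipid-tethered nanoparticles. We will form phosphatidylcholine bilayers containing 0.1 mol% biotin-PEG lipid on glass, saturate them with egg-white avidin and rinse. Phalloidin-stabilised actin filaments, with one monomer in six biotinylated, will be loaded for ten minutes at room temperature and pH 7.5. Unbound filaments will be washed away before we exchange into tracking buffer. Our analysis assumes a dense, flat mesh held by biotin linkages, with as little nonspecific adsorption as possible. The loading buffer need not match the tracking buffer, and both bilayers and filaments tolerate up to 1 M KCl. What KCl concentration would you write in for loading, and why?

Egg-white avidin is positively charged at pH 7.5, actin is negatively charged, and phosphatidylcholine is essentially neutral. Since I want biotin linkages and everything tolerates salt, the tempting answer is to load in something approaching 1 M KCl and screen the attraction away.

If I did that properly and obtained an unusable surface, the likeliest failure would be a sparse mesh. Long filaments diffuse slowly and lose freedom of movement as they approach a wall. Attraction to avidin should help hold a segment nearby until biotin binds, then help the remainder lie down. Removing that assistance could leave few filaments attached, some with dangling ends.

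The numbers make me take this seriously. At 0.1 mol%, there are about 1,400 biotin lipids per square micrometre of leaflet, so even saturating avidin covers only a few percent of the surface. Loading lasts just ten minutes, and biotin's tight binding helps only after an encounter. The screening length is about 1.4 nm in 50 mM KCl and 0.3 nm at 1 M, so the lower concentration should preserve useful local attraction.

Would it also leave filaments held only by charge? I doubt many would stay that way. The positive sites are the avidins themselves, which move with their lipids, and each micrometre of filament carries roughly sixty biotins. An electrostatically captured filament should soon acquire specific anchors. Moreover, charge contacts are largely reversible, so their contribution during tracking will depend on the tracking buffer, however much salt was present during loading.

Adsorption to the lipid itself should be weak on a continuous bilayer without excess divalent cations. I see little reason to go to very low salt, where repulsion between filaments could limit packing.

I would write in 50 mM KCl for loading, to favour rapid capture followed by biotin anchoring. As a precaution, I would include 500 mM KCl in the wash to release filaments held only by charge, and I would check that non-biotinylated filaments leave an almost empty surface after the same procedure. I am moderately confident, since the density advantage is an expectation from the mechanism.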